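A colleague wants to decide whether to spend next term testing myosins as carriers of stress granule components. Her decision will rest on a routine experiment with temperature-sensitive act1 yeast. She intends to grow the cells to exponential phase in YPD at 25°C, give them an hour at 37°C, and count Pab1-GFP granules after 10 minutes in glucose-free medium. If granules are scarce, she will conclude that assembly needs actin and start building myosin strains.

This plan could launch the myosin project even if actin plays no part. The hour at 37°C inhibits granule formation in wild-type cells too, so she should expect low counts either way.

She should first divide a wild-type culture among 0, 10 and 60 minutes at 37°C. Each portion needs a fed control and counts at 10 and 30 minutes of starvation. The later count will show whether heated cells recover, which cannot be taken for granted. Her yardstick should be unheated cells starved for 10 minutes, as granules ordinarily start breaking up by 30.

If induction survives the hour in her hands, she can keep it. If it just arrives late, she can consider counting later. Otherwise, she should transfer cells into prewarmed 37°C medium for only 10 minutes before withdrawing glucose. She then needs granules in shifted wild type, granules in the unshifted mutant, and separate evidence that the shift disrupts actin in the mutant, such as phalloidin staining of cables and patches.

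A route without heat is to put the gene under a tetracycline-repressible promoter and add 10 μM doxycycline for 2.5 hours. Granules can form after this treatment, though she should check her own treated wild type and confirm by Western blot that actin falls.

Is either alternative certain to work? No. The brief shift reveals a defect in esa1-L254P, but her act1 allele may not be inactivated so quickly, and repression may leave plenty of actin behind. An hour at 33°C is no sure answer either. It leaves granules apparently unchanged in acs2-ts cells, but whether it disables even that protein is unresolved.

She should postpone the myosin strains until verified actin disruption reduces granules under conditions in which wild type still makes them.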